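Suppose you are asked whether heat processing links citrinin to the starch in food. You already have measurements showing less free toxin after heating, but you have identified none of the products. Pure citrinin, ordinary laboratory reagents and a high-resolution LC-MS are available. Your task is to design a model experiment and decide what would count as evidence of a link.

Citrinin can vanish on heating without forming detectable conjugates, and the sugar conjugates that do appear have mostly lost CO₂ along with water.

**1. What should you heat it with, and how?**

Choose starch, because the convenient substitute methyl glucoside degrades citrinin yet can give a false negative for binding. Dry 200 µg citrinin onto 100 mg moistened soluble starch and heat for 60 minutes at 140 °C. Release small fragments using 2 mL water and 100 µL heat-stable α-amylase (95 °C, 30 minutes), then clean up with acetonitrile and centrifuge.

**2. Which ions should you seek?**

Seek protonated citrinin + sugar − H₂O − CO₂, which gives m/z 369.1544 with glucose and 531.2072 with a disaccharide. The intact ester may be around a hundred times weaker.

**3. What makes a peak convincing?**

It agrees within 5 ppm, elutes ahead of citrinin and yields m/z 207.102. It is also missing from heated citrinin alone and more than twice as strong as in digested starch alone. Even then, its structure is provisional without NMR, and its amount is only approximate.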